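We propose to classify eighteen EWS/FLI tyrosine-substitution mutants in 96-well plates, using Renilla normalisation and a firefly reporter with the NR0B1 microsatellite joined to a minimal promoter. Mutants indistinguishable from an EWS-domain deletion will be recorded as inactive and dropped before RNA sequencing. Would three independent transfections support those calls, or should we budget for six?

Review: Before counting replicates, consider that the response element is being tested away from its usual neighbours. Where adjacent components contribute contacts or hold things in shape, testing without them gives low readings, and repetition only makes those readings more precise. A nanobody that recognises two paired histones, for example, gives blank blots against each one alone, so its true target gets rejected.

Your repeat is the lone histone, and the rest of the promoter its missing partner. You could drop mutants that retain substantial function, with a healthy wild-type control giving no warning.

An EWS mutant can be nearly silent on the isolated repeat while matching wild type on the native promoter. Compensation by neighbouring factors is a possible explanation, and how often this happens is unknown.

Spend the extra wells on a second reporter containing about 1.6 kb of native NR0B1 promoter. Start with three transfections of every mutant on both, and use variation in the deletion control to set each inactive range. Don't average across reporters. Since native-promoter activity can accompany merely partial endogenous rescue, sequence representatives of every class, and call nothing inactive on the isolated repeat alone.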